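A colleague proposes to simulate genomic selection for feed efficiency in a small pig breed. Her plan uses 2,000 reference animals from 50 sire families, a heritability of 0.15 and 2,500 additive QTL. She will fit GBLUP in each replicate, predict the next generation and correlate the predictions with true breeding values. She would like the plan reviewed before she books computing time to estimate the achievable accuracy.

The proposed model suits the trait. The case in which GBLUP gives up accuracy to a tuned random forest is an additive trait controlled by only about 50 QTL. That loss is larger with a modest reference population and weak heritability, both of which appear in this proposal, so the genetic architecture is the detail to read closely.

She specifies 2,500 QTL. The forest has no advantage left even at 100, whereas GBLUP holds its accuracy as the number climbs into the thousands. The 50 sire families describe the pedigree and do not make this a trait with few loci. Neural networks and support vector regression offer no reason to change models for such a polygenic trait either.

Her validation is also appropriate, since it scores a later generation against true breeding values. Her report should give the mean correlation across replicates with its standard error, together with the slope of true on predicted values, which should lie near one. She should book the computing time and run GBLUP as proposed.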